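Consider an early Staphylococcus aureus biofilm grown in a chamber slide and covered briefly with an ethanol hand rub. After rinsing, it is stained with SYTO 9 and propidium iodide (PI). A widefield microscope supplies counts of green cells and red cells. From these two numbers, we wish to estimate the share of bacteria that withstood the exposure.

Let I intact cells stain green and R damaged cells stain red. Another H damaged cells apparently lack nucleic acids for PI to bind, but retain perimeter SYTO 9, which PI cannot displace. Widefield blurs these rings into dots, so the green fraction is (I+H)/(I+R+H).

Dividing by the intact fraction, I/(I+R+H), gives an inflation of 1+H/I. Hence, barring substantial extracellular PI staining, green bounds survival from above and red bounds damage from below.

Since laboratories' findings conflict, measure H yourself by resolving green cells with structured illumination. Confirm survival by plating.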